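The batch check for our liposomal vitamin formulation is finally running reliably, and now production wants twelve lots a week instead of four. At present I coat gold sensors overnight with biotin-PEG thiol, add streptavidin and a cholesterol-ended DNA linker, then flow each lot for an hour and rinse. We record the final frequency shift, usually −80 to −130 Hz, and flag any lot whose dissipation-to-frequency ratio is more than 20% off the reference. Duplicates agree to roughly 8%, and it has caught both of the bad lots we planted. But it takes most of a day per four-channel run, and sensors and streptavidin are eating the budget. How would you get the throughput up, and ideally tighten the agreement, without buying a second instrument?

I'd shorten each injection to about ten minutes and regenerate the surface between lots. Your flag depends on the ratio, which doesn't need an hour's binding.

Read that ratio at a fixed shift, say −30 Hz, on one overtone. For tethered liposomes it falls roughly as |Δf|^−0.15 because neighbours interact through the liquid, so endpoints ranging from −80 to −130 Hz can move it by about 7% and probably contribute to your scatter. To use the whole binding trace, you can instead average ΔD/|Δf|^0.85, provided it is flat against |Δf| once clear of the noise. You can test both today by reanalysing your saved traces, zeroed just before injection, checking that duplicates tighten and both planted lots still stand out. At a fixed lipid concentration and flow rate, time to reach −30 Hz can replace the final shift as your check on binding.

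To regenerate, try 40 mM octyl glucoside for five minutes, then buffer until the baseline settles. This should dissolve the liposomes while leaving the streptavidin and DNA in place. Rinse well, since leftover detergent alters the next sample. Run ten cycles of reference material to find the surface's lifetime, looking for a baseline within about 2 Hz and a ratio within 5%. If capture fades, top up the linker. If vitamin residue builds up or capture stays poor, use a biotinylated anchor strand with a complementary cholesterol strand, which you can strip with a one-minute pulse of 10 to 20 mM NaOH after the detergent and then reload.

At roughly 35 minutes per cycle, with three lots and one reference each time, twelve lots in duplicate take eight cycles, or about five hours on one set of sensors. Rotate the reference, put duplicates on different channels and express each result relative to that day's reference. Dilute everything in the same degassed running buffer to avoid bulk shifts.

If regeneration proves unreliable, short injections alone should allow two runs a day. Coat sensors in batches, load streptavidin at 10 to 20 µg/mL with the flow stopped, and reclaim the gold with UV/ozone and the manufacturer's ammonia/peroxide clean.

Before switching, run both methods on several lots, including bad ones, and reset the 20% limit, because the reference ratio will change.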